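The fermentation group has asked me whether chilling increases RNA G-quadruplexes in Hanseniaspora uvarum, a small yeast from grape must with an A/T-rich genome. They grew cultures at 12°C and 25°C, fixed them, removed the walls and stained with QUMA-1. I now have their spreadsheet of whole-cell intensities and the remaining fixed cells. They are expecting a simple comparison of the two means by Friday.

Before comparing means, I need to know which nucleic acid is glowing. The dye's reputation for RNA selectivity comes from human cells. In fixed Plasmodium falciparum, much of its signal appears nuclear and DNase-sensitive, perhaps because telomeric DNA outshines scarce RNA quadruplexes. Support for that is limited, and I do not know whether this yeast behaves likewise. Still, a small cell with guanine-poor RNA could, so I will check directly.

First, I will prepare permeabilised slides from each culture. One gets DNase at about 0.12 U/µl, one gets RNases A and T1, one gets both, and one gets only buffer, all for one hour at 37°C. A fifth stays unstained to give me the background.

Next, I will stain the four with 1 µM QUMA-1 plus DAPI and image everything at fixed settings. DAPI locates the nuclei and shows whether the DNase worked. If DNA remains, I cannot credit the surviving fluorescence to RNA.

Then I will measure nuclei and cytoplasm separately, as far as resolution permits, comparing cells at the same budding stage. Cold could shift the proportion that have replicated their DNA and so change brightness without any change in RNA.

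For each enzyme and temperature, the sensitive fraction is roughly (buffer-only − digested)/(buffer-only − unstained). If the double digest stays above background, I will suspect nonspecific binding or incomplete digestion.

The rule that decides my answer is that only RNase-sensitive, DNase-resistant fluorescence qualifies as candidate RNA quadruplexes. That is what I will compare between temperatures, remembering that fixed cells cannot tell me how much RNA was folded in life.

If the digestions are not finished by Friday, I will report dye fluorescence that may include substantial DNA signal and leave the question of RNA quadruplex abundance open.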